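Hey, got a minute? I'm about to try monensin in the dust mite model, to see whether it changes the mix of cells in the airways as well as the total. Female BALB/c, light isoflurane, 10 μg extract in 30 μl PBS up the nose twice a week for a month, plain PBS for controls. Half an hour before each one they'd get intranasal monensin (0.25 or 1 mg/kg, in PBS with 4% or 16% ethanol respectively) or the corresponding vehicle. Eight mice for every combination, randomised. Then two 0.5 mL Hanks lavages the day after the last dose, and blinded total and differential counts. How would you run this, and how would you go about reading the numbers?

From the airway lining's point of view, each dosing day brings anaesthetic, a brief wash of ethanol with or without monensin, half an hour of recovery, then more anaesthetic and allergen. Ethanol at 16% can irritate, so it might recruit cells by itself. However, assuming a 30 μl dose, that is under 5 μl of ethanol, which is diluted and absorbed within minutes, with three or four days between exposures. A small neutrophil rise is plausible. To obscure the result, it would have to rival a month of mite-driven inflammation, which is unlikely, and each dose has a matched vehicle group that would reveal it.

Monensin lingers longer in membranes, so cells probably meet the allergen with their ion gradients and secretion still disturbed. That is the intended exposure, but roughly 20 μg in 30 μl is about 1 mM before dilution, so local injury is possible at the higher dose. The monensin-plus-PBS mice test this. Weight loss, bloody lavage, shed epithelium or extra neutrophils would flag it. By the next day, recruited eosinophils and lymphocytes will still be present, although the early neutrophil wave may be fading.

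The design can run as planned. Keep instillation volume and anaesthesia identical, check that monensin stays dissolved, pool the two lavages on ice, record recovered volume and viability, and prepare cytospins promptly. Count about 300 to 400 cells per slide and report absolute numbers of each type alongside percentages. Expect mostly macrophages in PBS controls and a large, eosinophil-rich increase with mite extract. Compare each monensin dose with its own vehicle, testing the allergen-by-drug interaction. Proportional falls across cell types mean a smaller infiltrate, while a disproportionate eosinophil fall means a changed mix. A higher macrophage percentage with unchanged macrophage numbers simply reflects the loss of other cells.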